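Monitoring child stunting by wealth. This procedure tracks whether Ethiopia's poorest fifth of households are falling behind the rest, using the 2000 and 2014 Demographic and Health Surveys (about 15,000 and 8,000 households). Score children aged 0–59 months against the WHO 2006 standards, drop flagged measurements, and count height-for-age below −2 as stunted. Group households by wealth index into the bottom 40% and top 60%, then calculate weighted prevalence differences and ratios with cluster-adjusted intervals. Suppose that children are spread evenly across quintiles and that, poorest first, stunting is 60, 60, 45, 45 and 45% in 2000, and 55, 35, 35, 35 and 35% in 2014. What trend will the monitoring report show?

With equal numbers of children per quintile, each group's prevalence is a simple average. In 2000, the bottom 40% stands at 60% and the top 60% at 45%, giving a difference of 15 points and a ratio of 1.33. In 2014, the figures are 45% and 35%, giving 10 points and 1.29.

The cutoff would be harmless if the two poorest quintiles had moved together. However, the second improved by 25 points and the poorest by only 5, so pooling them hides the group being monitored. Compared with all other children, the poorest fifth stood at 60% against about 49% in 2000, and at 55% against 35% in 2014. That gap grew from about 11 to 20 points, and the ratio rose from 1.23 to 1.57.

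The procedure should therefore compare the bottom 20% with the other 80%, with cluster-adjusted intervals, and display all five quintiles. As written, it will report a modestly narrowing gap and a nearly unchanged ratio, when the poorest fifth has actually fallen further behind.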